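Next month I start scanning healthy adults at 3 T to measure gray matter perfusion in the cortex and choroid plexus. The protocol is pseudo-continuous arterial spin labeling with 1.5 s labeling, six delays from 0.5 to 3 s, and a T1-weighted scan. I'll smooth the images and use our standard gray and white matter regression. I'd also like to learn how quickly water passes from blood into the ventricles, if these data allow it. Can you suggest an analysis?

Extend the regression to cerebrospinal fluid (CSF). With only two tissues, whatever signal lies in ventricles and sulci is treated as perfusion. Expect the extension to move cortical values by roughly a tenth and plexus values by roughly 30%, with decreases next to fluid even at ordinary delays.

Map all three volume fractions into your perfusion images. Delay by delay, obtain the least-squares solution of ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF within a 5 × 5 in-plane window. The p terms are fractions and the m terms are compartment signals. Your earliest delays may get noisier, but use the same model for all six. Drop the third term only in windows almost free of CSF. Feed mGM into your kinetic fit, and see whether your conclusions also hold with two tissues.

These data won't answer the water question. The mCSF curve peaks well before true CSF signal does, most likely because arteries contaminate it. For exchange, budget extra scanner time and acquire echo times of about 1.3–1.8 s.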